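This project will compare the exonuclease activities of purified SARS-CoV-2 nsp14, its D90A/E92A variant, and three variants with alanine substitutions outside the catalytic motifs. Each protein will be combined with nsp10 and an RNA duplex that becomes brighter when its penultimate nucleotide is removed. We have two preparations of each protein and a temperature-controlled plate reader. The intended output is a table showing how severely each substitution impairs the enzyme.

**Baseline.** Substrate without enzyme will define zero. D90A/E92A will be analysed as an unknown because its inactivity is disputed. Limited evidence suggests that it can release 2-aminopurine slowly with nsp10, whereas other laboratories find no activity by FRET or gels despite abundant enzyme. The discrepancy is unexplained, and subtracting this variant could remove real signal.

**Conditions.** Reactions will contain 10 µM RNA, 50 nM nsp14, 500 nM nsp10 and 2 mM magnesium at 30°C, with excitation at 310 nm and emission at 380 nm.

**Duration.** A pilot will establish when wild type plateaus and whether our double mutant rises at all. We will then record for about ten times the plateau time. Reporter release takes two excisions, so an early stop could miss a variant with a long lag.

**Source of signal.** All subunits will be purified separately. Every plate will carry nsp10 alone, every nsp14 protein alone, and every pairing at matched concentrations. Activity confined to a pairing will count as support for intrinsic catalysis, although wild-type carryover will remain possible. Comparable activity in a single component will be treated as suspected contamination. No rise will be attributed to stray RNase before this comparison.

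**Quantification.** Equimolar standards of free reporter and intact substrate will give conversion as (F − F_RNA)/(F_free − F_RNA). We will tabulate each lag and the subsequent linear slope per unit enzyme. Final fluorescence will not determine rank, because slow variants catch up once wild type exhausts its substrate. We will allow for a substitution outside the motifs being the most disabling.

**Confirmation and reporting.** The same preparations will be examined in a gel cleavage assay. Each entry will read "detected" or "not detected", with conditions and detection limit. Constructs will be aligned before any literature comparison, since D113A/E115A apparently denotes the same residues.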